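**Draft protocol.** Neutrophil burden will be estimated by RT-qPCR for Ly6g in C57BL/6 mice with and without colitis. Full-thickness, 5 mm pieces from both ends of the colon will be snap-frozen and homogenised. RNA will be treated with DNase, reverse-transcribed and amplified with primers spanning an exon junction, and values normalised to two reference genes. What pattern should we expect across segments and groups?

**Comments.** Genomic DNA is the customary worry, but the DNase step and primer design address it.

More important, one transcript stands for one cell type in a mixture unlike those where it was validated. Exclusivity often ends at the edge of the original survey, and signal from other cells is then booked to the intended ones. The G42 mouse reporter identifies fast-spiking neurons in one part of the cortex, for instance, but a slower population in another.

Ly6G also changes meaning with position. Distal colonocytes express both RNA and protein strongly without inflammation, whereas proximal epithelium shows little or none. That evidence comes from single cells and sections in BALB/c mice, so for your strain and assay it is a strong suspicion. Healthy distal samples will probably read high, falsely implying infiltration, and colitis could move the value either way as epithelium expands or ulcerates. A homogenate cannot show which cells contributed.

1. Pilot healthy proximal, healthy distal and inflamed tissue, cut at fixed distances from the anus.
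2. Measure Csf3r and Cxcr2 as independent indicators. Abundant Ly6g with little of either would point to colonocytes.
3. Freeze adjacent pieces, and stain sections for Ly6G, neutrophil elastase, EpCAM and DAPI to locate the source.
4. Base neutrophil burden on elastase-positive, EpCAM-negative cells per length of muscularis mucosae.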